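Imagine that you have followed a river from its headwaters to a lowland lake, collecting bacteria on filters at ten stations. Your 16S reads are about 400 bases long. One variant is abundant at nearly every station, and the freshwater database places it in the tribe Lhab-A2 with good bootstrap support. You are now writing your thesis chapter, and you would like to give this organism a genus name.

That label cannot settle the genus, because Lhab-A2 seems to unite true *Limnohabitans* with a lineage near *Polaromonas*. Even curated alignments contain errors, and bootstrap values take the alignment on trust. Gather references from across the tribe, along with almost full-length genes from cultures of all the surrounding genera. Delete the gaps and align the whole collection afresh, your variant included. Infer one tree using the long references and another using only your 400-base window. If both firmly put your variant in the same genus, name it. Otherwise, write "Comamonadaceae, Lhab-A2".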